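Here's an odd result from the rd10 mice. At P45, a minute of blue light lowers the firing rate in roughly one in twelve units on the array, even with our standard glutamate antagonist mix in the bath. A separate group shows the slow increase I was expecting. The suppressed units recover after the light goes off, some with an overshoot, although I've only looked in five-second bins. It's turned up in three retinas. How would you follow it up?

I'd first check for surviving cones driving an incompletely blocked OFF pathway, since rd10 retains cones at P45 and DNQX-based mixes can spare some kainate transmission. Such mixes often do silence cone-driven spiking on arrays, so test this alongside the alternatives.

- Rebin at 50 to 100 ms. Prompt suppression and rebound favour cones, whereas a lag of seconds that mirrors the excited units suggests melanopsin-driven inhibition.
- Inspect the waveforms. Spikes that shrink before disappearing suggest depolarization block or sorting losses, so try dimmer light.
- In the next retina, once suppression is stable in fresh blockers, add 1 µM ACET for 20 minutes to cover OFF bipolar kainate receptors. Losing suppression while the slow increase survives supports cone input.
- If it persists, add 10 µM gabazine, 50 µM TPMPA and 1 µM strychnine to test inhibition. Compare photon-matched 480 and 560 nm light too, as melanopsin responds very weakly at 560 nm.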